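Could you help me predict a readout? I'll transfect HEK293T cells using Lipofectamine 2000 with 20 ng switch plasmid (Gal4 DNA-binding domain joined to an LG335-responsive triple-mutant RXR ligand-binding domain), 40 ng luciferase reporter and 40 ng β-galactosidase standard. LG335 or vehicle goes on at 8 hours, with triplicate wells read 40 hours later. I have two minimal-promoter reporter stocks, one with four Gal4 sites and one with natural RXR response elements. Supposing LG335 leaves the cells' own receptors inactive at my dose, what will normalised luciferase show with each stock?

Each reporter is compared with its own vehicle wells, so differences in stock quality and basal promoter activity largely cancel in the fold induction. What matters is whether LG335 changes anything besides activation of the switch at its binding sites.

One possibility is that an RXR-derived switch also activates natural RXR elements. Recognition of those elements, however, belongs to the RXR DNA-binding domain, which has been replaced by that of Gal4. The retained ligand-binding domain can still dimerise with endogenous receptors and might be tethered indirectly, but such a pair has only one DNA-binding domain suited to an element that normally needs two. It would compete poorly with intact receptor dimers, so any effect should be small beside direct binding to four Gal4 sites. The cells' own receptors may raise the baseline of the RXR reporter, but they are stipulated not to respond to LG335, so that contribution is shared with vehicle.

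Normalisation could also fail to cancel if the activated switch drew coactivators away from the β-galactosidase promoter. Mimicking strong induction would require a severalfold fall in that standard, which is unlikely with 20 ng of switch plasmid and would be obvious in the raw readings.

The four-site Gal4 reporter should therefore show a low vehicle signal and strong induction by LG335, plausibly tenfold or more as a rough estimate, depending on dose. The natural RXR-element reporter should stay near its own vehicle level, at about onefold, even if that baseline is higher. The Gal4 stock is the one to use for reading out the switch, and the other serves as a specificity control.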